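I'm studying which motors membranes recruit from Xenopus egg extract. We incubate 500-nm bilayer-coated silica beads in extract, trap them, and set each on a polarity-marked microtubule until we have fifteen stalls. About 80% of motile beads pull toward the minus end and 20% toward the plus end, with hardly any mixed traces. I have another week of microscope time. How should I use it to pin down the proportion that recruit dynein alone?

Spend the week testing each bead in several orientations. Less than a tenth of its surface lies within a motor's reach of the track, and a working bead probably rotates little. Fifteen minus-end stalls can thus come from one dynein team while kinesin sits unused elsewhere. You cannot rely on a fluid bilayer to deliver that kinesin, which may diffuse out of reach before binding.

Keep the diameter at 500 nm and proceed as follows.

1. Give a bead about 45 seconds on the microtubule to become active, and note the direction of a few stalls.
2. Move it well above both the microtubule and the coverslip.
3. Shutter the trap for a moment so it rotates freely. Watch it throughout so you recover the same bead.
4. Catch it, bring it back to that microtubule, and record again.
5. Continue until it has stalled clearly in both directions or reached your placement limit.

Set that limit from pⁿ + (1−p)ⁿ, the probability that a bead with both motors shows only one in n active placements. Your starting estimate of the plus-end probability p is 0.2, so getting below 5% takes fourteen placements. Only beads that stay minus-directed throughout should be listed as having dynein as their sole active motor.

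For an early indication, look at second placements. If every bead has both motors, 2p(1−p), or about a third, should reverse. Separate populations would give no reversals. The arithmetic assumes similar beads and independent placements, and experience is limited to simple membranes on latex, so measure this rate for your silica beads.

Finish with ciliobrevin to inhibit dynein. Widespread hidden kinesin should keep the motile fraction steady while movement becomes plus-directed. If beads stop, try pulling them off with the trap. One that is locked to the track tells you nothing about whether kinesin is present.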